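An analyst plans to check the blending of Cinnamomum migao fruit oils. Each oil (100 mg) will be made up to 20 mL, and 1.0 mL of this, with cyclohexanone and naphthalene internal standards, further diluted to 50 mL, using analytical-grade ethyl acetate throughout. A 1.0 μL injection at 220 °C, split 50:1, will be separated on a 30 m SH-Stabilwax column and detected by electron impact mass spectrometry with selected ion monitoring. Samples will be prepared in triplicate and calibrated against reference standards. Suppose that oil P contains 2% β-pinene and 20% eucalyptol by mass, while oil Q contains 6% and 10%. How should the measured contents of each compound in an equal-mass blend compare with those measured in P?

An equal-mass blend contains the average of the two mass fractions, giving (2 + 6)/2 = 4% β-pinene and (20 + 10)/2 = 15% eucalyptol. The question is whether the measurement preserves those proportions.

The first dilution gives 5 mg/mL of oil and the second gives 0.1 mg/mL. Oil P therefore supplies 2 μg/mL of β-pinene and 20 μg/mL of eucalyptol, while the blend supplies 4 and 15 μg/mL. After the split, roughly 40 to 400 pg of each reaches the column, comfortably detectable by selected ion monitoring and far below column overload.

Ethyl acetate is present in enormous excess, so interference from the solvent or its impurities deserves consideration. An impurity at only a few parts per million would rival β-pinene in concentration, and a constant added signal would pull both ratios towards one. For example, a background equal to a tenth of P's β-pinene signal would reduce the ratio from 2.0 to about 1.9. To do so, however, it must both coelute and yield the monitored ion. Ethyl acetate elutes well before both terpenes on a wax column, and the split limits its tail. Its molecular mass of 88 is also below useful ions such as m/z 93 for β-pinene and 108 or 154 for eucalyptol. Its usual impurities, including ethanol, acetic acid and small esters, contribute little at those masses. Appreciable interference is therefore unlikely, and would be evident in a solvent blank.

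The blend should measure about 4% β-pinene and 15% eucalyptol by mass. Within ordinary analytical error, that is twice the β-pinene content and three quarters of the eucalyptol content measured in P.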